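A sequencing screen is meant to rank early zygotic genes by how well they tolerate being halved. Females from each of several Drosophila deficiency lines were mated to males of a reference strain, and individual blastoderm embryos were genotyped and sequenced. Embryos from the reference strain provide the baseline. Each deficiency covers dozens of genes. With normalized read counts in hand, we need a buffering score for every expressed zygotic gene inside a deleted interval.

A transcript count reflects both the embryo's genes and the egg in which they operate. Write the reference mean as B. Losing a copy leaves B/2, and recovering a fraction f of the loss brings this to B(1 + f)/2. A mother with a large deficiency may also provision her eggs differently, multiplying expression by k. The measured ratio is then R = k(1 + f)/2.

One ratio cannot determine two unknowns, at any sequencing depth. Algebraically, a boost of one third makes a half-buffered gene look perfectly buffered. Because k may lie above, below or at 1 for each line and gene, even the ranking is uncertain.

The remedy is to make k equal 1 by design. Mate males of each deficiency line to reference females, divide their one-copy offspring's mean by B, and score f = 2R − 1. Collect the opposite cross at the same time, and bootstrap embryos for intervals on both ratios and their difference. Where they diverge, list both but rank by the paternal score. Little is known about how often deficiencies have this effect, so measure it for each line.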